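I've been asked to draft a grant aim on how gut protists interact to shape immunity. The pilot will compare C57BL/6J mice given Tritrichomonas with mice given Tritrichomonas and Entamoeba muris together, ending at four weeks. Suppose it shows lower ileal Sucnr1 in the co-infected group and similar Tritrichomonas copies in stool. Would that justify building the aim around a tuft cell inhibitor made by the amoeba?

Similar stool values wouldn't establish similar loads. This co-infection lowers cecal Tritrichomonas without lowering fecal copies, and tuft transcripts follow the cecal burden. I need qPCR of cecal contents plotted against each mouse's Sucnr1, with no stand-in from succinate or ileal qPCR.

If both groups share a line, I can write that reduced burden is the leading explanation. Claiming an inhibitor would overreach, as would excluding partial suppression or altered succinate delivery. I'll center the aim on burden and make the inhibitor search conditional on a gap at comparable cecal loads.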